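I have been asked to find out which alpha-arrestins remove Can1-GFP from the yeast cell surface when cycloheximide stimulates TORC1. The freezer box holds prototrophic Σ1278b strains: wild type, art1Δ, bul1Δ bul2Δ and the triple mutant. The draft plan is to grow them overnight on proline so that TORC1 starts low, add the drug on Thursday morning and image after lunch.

I need to change the medium. On proline, cycloheximide internalises Can1 even without Art1, Bul1 and Bul2, so I could wrongly dismiss all three. The evidence for that is limited, but a parallel proline culture of the triple mutant would check it. I'll use 10 mM ammonium sulfate as sole nitrogen source, omitting arginine, lysine and histidine, which could recruit Art1. Cycloheximide (50 µg/mL, three hours) still raises TORC1 activity there, and endocytosis should require Bul1/2. If proline must stay, I'll stimulate with ammonium instead, using ypt6Δ strains to block recycling.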